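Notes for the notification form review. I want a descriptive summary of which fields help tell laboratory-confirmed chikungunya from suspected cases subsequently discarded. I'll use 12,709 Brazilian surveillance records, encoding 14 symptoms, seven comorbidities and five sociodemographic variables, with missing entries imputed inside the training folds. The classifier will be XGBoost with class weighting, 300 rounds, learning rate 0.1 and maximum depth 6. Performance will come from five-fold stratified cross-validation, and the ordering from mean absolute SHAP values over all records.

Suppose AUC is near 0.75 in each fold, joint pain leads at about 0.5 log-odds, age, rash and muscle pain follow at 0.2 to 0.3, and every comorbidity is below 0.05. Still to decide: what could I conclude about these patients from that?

My first question is whether this ordering belongs to the patients or to XGBoost. Three hundred rounds at depth 6 can fit some noise, and SHAP describes whatever the model has learned. But an AUC near 0.75 in every held-out fold shows real signal, and with 12,709 records, the main effects of common yes/no symptoms should be well estimated. To displace joint pain, another algorithm would have to erase a roughly twofold lead, which seems unlikely. Age offers many split points and may collect some extra credit, and correlated symptoms can trade credit, so I wouldn't insist on an order within the 0.2 to 0.3 group.

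Next I wonder how much to read into the small comorbidity scores. Mean absolute SHAP reflects frequency as well as strength. As a rough calculation, a condition present in 2% of patients that doubled the odds would score only about 0.03. That would matter if I were claiming no association, but my question is how much each field helps across all notifications, and a rare field does help little on that measure.

I could therefore conclude that, among suspected cases like these, the recorded fields separate confirmed from discarded cases moderately well, with a randomly chosen confirmed case outscoring a discarded one about three times in four. Joint pain contributes most, which fits the clinical picture of chikungunya. Age, rash and muscle pain form a second tier, and each comorbidity adds little overall once the other fields are known. I'd take the direction of each association from the signed SHAP values, since 0.5 is an average contribution and cannot be converted directly into an odds ratio. That is a sound descriptive summary for the form review, though it doesn't address whether comorbidity fields are worth keeping for other purposes, such as flagging patients at risk of severe disease.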